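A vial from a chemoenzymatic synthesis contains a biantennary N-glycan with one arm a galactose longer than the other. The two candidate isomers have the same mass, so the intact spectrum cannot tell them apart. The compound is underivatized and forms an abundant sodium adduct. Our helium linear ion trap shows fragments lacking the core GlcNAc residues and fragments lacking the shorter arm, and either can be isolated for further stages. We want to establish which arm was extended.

Sodiated glycans undergo cross-ring cleavage mainly at the reducing sugar, so the branching mannose must become the reducing end. That requires removing the core to form a C ion. A residue that is still branched shows little of the diagnostic 60, 90 and 120 Da losses, so the shorter arm must go too.

Two cleavages allow two orders, and the products fragment differently despite having equal masses. Define R as the 90 Da loss intensity divided by the 60 Da loss intensity.

- A 6-arm with the core removed last gives about 5:3.5:1, so R is roughly 0.5–0.9.
- A 6-arm with the 3-arm removed last gives about 4:6:1, so R is roughly 1.25–1.75.
- A 3-arm gives a 90 Da loss at least fivefold above both others, so R is at least 5.

It follows that a leading 90 Da loss alone proves neither a 3-arm nor a mixture. Record your order, compare R with the matching range, and repeat in reverse, expecting a 6-arm to switch ranges. Suspect a mixture when R lies above its range but below 5.

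These values are empirical and thinly tested, so check them on a known isomer.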